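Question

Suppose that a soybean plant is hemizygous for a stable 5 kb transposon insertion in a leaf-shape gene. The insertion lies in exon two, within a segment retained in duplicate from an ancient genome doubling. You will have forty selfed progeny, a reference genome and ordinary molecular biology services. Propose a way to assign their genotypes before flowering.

Model answer

A gel assay would identify the intact gene by length alone, although it has a close relative. Molecules of different origin but equal length make one band, and the expected molecule gets the credit. Transcription assays suffer from this when RNA from a downstream start overruns an imposed stop and matches the length predicted for an upstream start.

Here the impostor would be the duplicate gene. Flanking primers may prefer their true target whenever it is intact, yet copy the duplicate when both alleles are interrupted. Homozygotes would then appear hemizygous, and the mutation might be declared lethal.

Run junction and flanking PCRs, placing the flanking primers' 3' ends on copy-specific bases, with diagnostic differences between the primers. Because a clean wild-type read cannot validate the assay, sequence the flanking product from each two-band plant. If it matches the duplicate, call a probable homozygote and redesign the primers. If products match the target, yet twelve or more carriers include no homozygote, suspect the insertion itself and seek an independent allele.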